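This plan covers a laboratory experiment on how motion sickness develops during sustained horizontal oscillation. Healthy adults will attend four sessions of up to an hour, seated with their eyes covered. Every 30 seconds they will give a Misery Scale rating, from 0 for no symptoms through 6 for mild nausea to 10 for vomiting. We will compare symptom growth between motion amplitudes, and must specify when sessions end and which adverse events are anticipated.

These ratings arise as people rank their symptoms, so the steps say nothing about time remaining. Someone can level off, reach 6, and vomit seconds later. With repeated sessions ending at 6, roughly one person in four may retch or vomit within half a minute. We will therefore halt at any rating of 5 or above, with changes reported immediately. Any amendment allowing 6 must list vomiting as expected. Evidence is limited and the lower cutoff is unproven, so observation will continue after motion ends, with events tallied by participant and session.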